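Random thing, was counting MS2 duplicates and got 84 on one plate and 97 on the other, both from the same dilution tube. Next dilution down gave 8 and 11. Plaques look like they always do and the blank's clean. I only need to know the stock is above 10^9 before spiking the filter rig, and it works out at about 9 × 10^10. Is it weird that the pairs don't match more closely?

No, that's good agreement. Even with perfect pipetting, each aliquot picks up a slightly different number of phage by chance, and the expected scatter (one standard deviation) is about the square root of the count.

- At around 90 plaques, that is 9 or 10 either way, so 84 and 97 both sit comfortably within it.
- At around 10 plaques, it is about 3 either way, so 8 and 11 are just as ordinary.
- The two dilutions also agree with each other. Their averages are 90.5 and 9.5, which is almost exactly the tenfold drop you'd expect.

With that many plaques counted, the 95% interval from counting alone is about 15% either way, or roughly 8 × 10^10 to 1 × 10^11 PFU/mL. Dilution error adds a little to that, but you are about 90 times above your threshold, so it can't change the decision. With normal plaques and a clean blank as well, there's no reason to replate.

For future counts, a handy check is to compare the gap between duplicates with twice the square root of their sum. Here the sum is 181, which allows a gap of about 27, and yours is 13. About one pair in twenty will exceed that limit by chance, so I'd only look at mixing or pipetting if it kept happening.

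Go ahead and spike the rig, using 9 × 10^10 PFU/mL to work out the volume. If you're calculating log removal, take an influent sample once the spike has mixed and titer it alongside the filtrate, since that tells you what the filter actually received.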